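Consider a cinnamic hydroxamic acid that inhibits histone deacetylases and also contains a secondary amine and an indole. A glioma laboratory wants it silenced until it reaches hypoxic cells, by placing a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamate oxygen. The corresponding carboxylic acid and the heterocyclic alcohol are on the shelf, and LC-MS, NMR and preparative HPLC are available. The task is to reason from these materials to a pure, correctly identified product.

Most chemists would first attach the mask to N-hydroxyphthalimide, liberate the alkoxyamine and acylate it. Making the carbon–oxygen bond first guarantees the right isomer, and this succeeds for nitrobenzyl. Here, however, it passes through an unstable hydroxylamine. Since neither the speed nor the mechanism of its breakdown is established, cold or hurried handling cannot be relied on.

1. Two bonds must be made to hydroxylamine. If making the O-alkyl bond first gives an unusable intermediate, the N-acyl bond must come first. The intermediate is therefore the hydroxamic acid.

2. Late alkylation exposes other nucleophiles, so Boc-protect the amine and indole beforehand. With those blocked, fear of N-alkylation is a poor reason to reject this order.

3. Acylation requires activation. Stir the protected acid with 1.5 equivalents of carbonyldiimidazole in dry THF for one hour at room temperature, then with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Anticipate 50–65%.

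4. The mask must now be the electrophile, so convert its alcohol to the chloride, and handle it as a potent alkylator.

5. The hydroxamate must be the nucleophile. Generate it with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloride, and stir for 18 hours, letting it reach room temperature. Start with 1.0–1.1 equivalents of each and anticipate 70–85%. This base and solvent can run away, so work small and never heat.

6. Each alkylation adds 139 Da, so a gain of 278 Da calls for less base and chloride. Isomers weigh the same, so establish O-attachment from the methylene carbon shift and the vanished ferric chloride color.

7. Unmask the nitrogens with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour. Reversed-phase HPLC should return 50–60%. Check for parent drug, which erodes hypoxia selectivity.

Multiplying the yields gives roughly 20–30% from the protected acid. The figures rest on a single scaffold and do not establish the best base, so try a small portion first.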